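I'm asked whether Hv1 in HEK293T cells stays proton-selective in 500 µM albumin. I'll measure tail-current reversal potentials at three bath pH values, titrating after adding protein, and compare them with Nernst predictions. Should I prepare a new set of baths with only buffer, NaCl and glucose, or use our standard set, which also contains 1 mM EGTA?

Albumin could disturb the pH gradient, but titrating last takes care of that.

The standard set does contain a background ingredient that acts in the protein's direction, and such ingredients can exhaust a response before the test begins. In these cells EGTA shifts activation by about −40 mV, leaving albumin no further shift. Were I looking for activation, I'd need chelator-free baths, followed by mutants and binding assays.

For that masking to mislead me, though, my answer must depend on how readily channels open. Reversal potential depends on which ions pass through once they are open. EGTA may well hide the gating effect, but that won't move the voltage at which the tails change sign. I'll use the standard set and plot reversal potential against the pH gradient.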